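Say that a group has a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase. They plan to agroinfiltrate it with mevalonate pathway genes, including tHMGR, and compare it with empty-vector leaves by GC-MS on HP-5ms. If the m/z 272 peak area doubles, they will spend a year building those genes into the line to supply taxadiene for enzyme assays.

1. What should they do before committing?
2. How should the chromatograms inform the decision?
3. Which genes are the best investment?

1. They should infiltrate the same mevalonate genes into wild-type plants and run those extracts alongside the others. HMGR, and tHMGR about ten times more so, raises a host compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. A doubled area could therefore contain no additional product. Only wild-type plants show what the boosters do without the synthase, since empty-vector leaves lack the boosters.

2. They should acquire full scans and look for m/z 218, 203, 175 and 147 about 0.1 minute ahead of taxadiene. If the lookalike is present, the first thing to try is a different oven program or column, tested on a mixture of the wild-type booster extract and the unboosted line's extract. Only a resolved taxadiene peak can justify the year's work. Without one, the effect remains undetermined.

3. Neither form of HMGR detectably increases taxadiene from the plastid enzyme, although a small change could be hidden. They should put their effort into co-expressing DXS and geranylgeranyl diphosphate synthase, which gives a severalfold gain.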